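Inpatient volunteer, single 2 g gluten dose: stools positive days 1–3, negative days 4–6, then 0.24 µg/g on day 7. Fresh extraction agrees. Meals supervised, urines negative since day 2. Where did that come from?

My best bet is the original dose. After 2 g, peptides can reappear at this level a week or more later despite several negative days, possibly from retained colonic contents or uneven distribution in stool. Supervised meals and negative urines argue against new intake, although urine can miss small exposures. Re-extraction doesn't exclude a contaminated or mislabelled specimen.

1. Check the stool chart, since constipation or a hard day 7 stool supports delayed transit.
2. Homogenise and re-extract days 4 to 6, as patchy peptides could have hidden a continuous tail.
3. Check the label, the collection pan and who else provided stool that day.
4. Review snacks, medicines and gaps in urine collection on days 4 to 6.

Keep the result, flagged as probable delayed excretion, and continue collecting stools. Look harder for new intake if urine turns positive or stool positives persist well into week two. Before dosing again, require negative stools and wait about two weeks from the dose (cautious but untested), or a late positive could be credited to the next one.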